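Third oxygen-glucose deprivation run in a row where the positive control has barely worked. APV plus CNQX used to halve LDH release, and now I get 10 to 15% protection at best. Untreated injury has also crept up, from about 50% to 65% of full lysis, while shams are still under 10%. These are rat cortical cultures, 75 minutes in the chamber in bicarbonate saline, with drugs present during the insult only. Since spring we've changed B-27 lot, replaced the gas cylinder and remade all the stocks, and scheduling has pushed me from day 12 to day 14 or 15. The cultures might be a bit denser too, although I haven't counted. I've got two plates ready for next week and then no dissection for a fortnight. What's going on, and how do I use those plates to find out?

Most likely your insult has become too severe for the rescue. My suspects, in order, are:

1. The cultures are older and perhaps denser, so they're more excitotoxically vulnerable, and glutamate keeps acting after drug washout. Return to day 12 or shorten the insult.

2. The new antagonist stocks are weak or different. Remake them, checking that CNQX dissolves and that you have pure D-APV. DL-APV is half as potent, and doubling it could backfire if the saline acidifies, because its L-isomer potentiates the acid-sensing channel ASIC1a near pH 7.0.

3. The B-27 or gas has changed the injury. Compare lots if possible, and confirm the cylinder contains 5% CO2, since bicarbonate saline turns alkaline with less and acidic with more. Check the pH after gassing before spending a plate, and again as the insult ends.

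Run both plates at the same age, ideally day 14, one for 45 minutes and one for 75. On each, compare vehicle, current drugs, fresh drugs, and fresh drugs continued through recovery, using 50 µM D-APV and 20 µM CNQX or your previous doses. Use at least triplicates, reserve full-lysis wells, and include glucose-containing wells as an approximate control, since true shams can't share the chamber. If there's room, add 10 µM MK-801 throughout, and separately 100 ng/mL psalmotoxin with and without fresh drugs. The toxin blocks ASIC1a, through which accumulating glutamate can still injure neurons at about pH 6.6 to 7.2 despite your antagonists.

Protection returning at 45 minutes points to severity, fresh beating current drugs points to stocks, and rescue only with continued treatment points to injury after washout. Rescue that needs psalmotoxin points to ASIC1a. If nothing protects, even MK-801, compare B-27 lots at day 12 and a counted density next dissection.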